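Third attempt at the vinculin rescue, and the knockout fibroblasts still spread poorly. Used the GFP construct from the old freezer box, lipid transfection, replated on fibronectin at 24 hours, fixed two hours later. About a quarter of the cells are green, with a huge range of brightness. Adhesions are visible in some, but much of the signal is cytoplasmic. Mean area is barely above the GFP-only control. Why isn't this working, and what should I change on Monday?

My best bet is that uneven expression is hiding the rescue. Untransfected cells dilute the mean if included, and very bright ones often spread poorly. Cytoplasmic vinculin is normal, especially in excess.

Before Monday, reanalyse your images, plotting area against GFP intensity and comparing dim to moderate cells with equally bright GFP controls.

On Monday, use a third as much construct, topped up with empty vector. Replate at 48 hours on 10 µg/ml fibronectin, fix at 30 minutes and two hours, and stain with phalloidin and for paxillin. Include parental cells to show what full rescue should look like.

Send that old plasmid for whole-plasmid sequencing too, since it could be a mutant or truncation. If it's correct and rescue still fails, use lentivirus and sort for low expression.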